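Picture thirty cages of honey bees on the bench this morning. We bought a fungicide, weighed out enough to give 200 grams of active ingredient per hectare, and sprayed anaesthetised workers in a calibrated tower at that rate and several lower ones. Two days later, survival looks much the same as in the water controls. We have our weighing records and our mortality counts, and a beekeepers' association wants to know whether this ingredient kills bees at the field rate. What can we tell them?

A commercial pesticide's real strength can differ from its label, sometimes by a quarter or more either way. How often is poorly known, so check your own pack. Neither balance nor tower calibration reveals a weak product, and our bees may have survived through underdosing. Assay the product by chromatography, prepare doses from that result, and analyse the spray solutions too. Weigh a sprayed disc to obtain the deposit. Measured grams per litre times measured litres per hectare gives the delivered rate. Reassure the beekeepers only if that reaches 200.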